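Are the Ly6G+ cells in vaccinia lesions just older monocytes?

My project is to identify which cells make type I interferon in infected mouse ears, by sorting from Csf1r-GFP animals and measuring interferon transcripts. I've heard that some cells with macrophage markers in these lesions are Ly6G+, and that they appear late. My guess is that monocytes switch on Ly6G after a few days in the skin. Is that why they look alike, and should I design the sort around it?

Design the sort around two populations, but don't assume that one becomes the other.

The overlap is real in vaccinia-infected ears, though it hasn't been shown for every strain. On day 5, Ly6C+Ly6G+ cells express Csf1r-GFP and stain above CD11b- cells for F4/80 and CD68, and enriched preparations are mostly mononuclear in appearance. They differ from Ly6C+Ly6G- monocytes in type I interferon production, so pooling them would erase the distinction you want.

Your explanation is probably wrong, because on day 5 they lack the CX3CR1 reporter signal that the monocytes carry. That signal only reflects recent expression, leaving open that they are monocytic cells that shut CX3CR1 off. Whether they are neutrophils or another cell type is also unsettled. A claim about origin would take fate mapping or cell transfer, but finding the interferon source doesn't require one.

1. Harvest on day 5 and into the second week, say days 8 and 11. Ly6G+ cells accumulate behind the monocytes and are the largest GFP+ population after day 7.

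2. Include a viability dye, and gate live CD11b+ singlets negative for CD19, CD90 and NK1.1. Don't require GFP, since reporter-negative CD11b+ cells also build up from day 7.

3. Split by Ly6C and Ly6G, using clone 1A8. This is the step your answer depends on most.

4. In a parallel aliquot, add F4/80 and intracellular CD68, with fluorescence-minus-one and isotype controls. The Ly6G+ share of the live cells you would have called macrophages shows how mixed that gate is each day.

5. Sort both subsets, keeping the remaining live cells for comparison, and measure interferon transcripts from equal cell numbers. Record each subset's abundance as well.

Collect the two subsets in separate tubes at every harvest, and report their interferon expression under the names Ly6C+Ly6G- and Ly6C+Ly6G+.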